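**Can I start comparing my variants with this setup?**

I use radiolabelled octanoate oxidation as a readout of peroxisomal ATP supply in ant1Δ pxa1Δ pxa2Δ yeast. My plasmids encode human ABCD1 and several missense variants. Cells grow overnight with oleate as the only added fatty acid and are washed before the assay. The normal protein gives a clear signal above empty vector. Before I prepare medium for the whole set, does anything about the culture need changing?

**Best answer:** You can keep your oleate medium.

The time to worry is when the growth medium supplies a good substrate for the transporter being tested. Yeast converts oleate to oleoyl-CoA, which ABCD2 and ABCD3 handle well. It apparently competes with ATP, so those two can look inactive unless the cells are grown on ethanol without fatty acids.

Your protein is ABCD1, which prefers longer chains. Its activity is readily detectable after oleate culture, as your own control shows. There is no hidden signal that you need a new medium to uncover.

Grow the variants, normal ABCD1 and empty vector side by side, then wash and assay as usual. For each culture, add labelled CO₂ to acid-soluble products and divide by incubation time and cell number. Subtract the vector rate and compare each variant's gain with that of the normal protein.

Octanoate activation needs CoA as well as ATP, so follow up interesting variants with a peroxisomal ATP sensor before attributing a difference to ATP supply.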